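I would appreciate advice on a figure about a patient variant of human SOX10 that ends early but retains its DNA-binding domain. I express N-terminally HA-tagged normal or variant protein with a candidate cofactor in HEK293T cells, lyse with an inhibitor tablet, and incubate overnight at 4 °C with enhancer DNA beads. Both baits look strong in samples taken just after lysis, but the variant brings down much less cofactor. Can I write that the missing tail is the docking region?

That sentence could blame a missing contact for what is really missing bait. Shortened proteins can be destroyed selectively during cold incubation, because inhibitor tablets give little protection against the proteasome. Your early samples cannot show what remained by morning.

First, split each lysate. Give half fresh MG-132 at 20 µg/mL, a 1:500 dilution of 10 mg/mL stock in DMSO, and give half DMSO alone. Keep the tablet in both. Blot the entire bead suspension for HA and cofactor before and after binding. This check matters because the remedy has only anecdotal support, from Oct4.

If the drug preserves your variant, repeat the pull-down with it in every lysate, control, diluent and binding buffer. Each protein should retain nearly all its starting signal; otherwise, shorten the incubation. Rescue would not identify the protease, since MG-132 also blocks calpains and some cathepsins.

Then confirm that your enhancer's site arrangement supports cofactor recruitment by normal SOX10. Because the constructs may change cofactor abundance differently, express bound cofactor as a fraction of its own input and subtract the cofactor-only fraction. A deficit that persists at comparable bait recovery would support a role for the tail.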